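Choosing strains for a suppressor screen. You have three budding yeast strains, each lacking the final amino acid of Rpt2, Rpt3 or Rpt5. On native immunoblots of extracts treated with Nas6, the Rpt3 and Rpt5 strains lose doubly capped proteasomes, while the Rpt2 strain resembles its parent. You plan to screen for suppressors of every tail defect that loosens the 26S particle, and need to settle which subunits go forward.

Keep Rpt2 on the list, but rebuild its allele before screening. These tails dock through three-residue HbYX motifs. Losing one residue sensitizes Rpt3 and Rpt5 to Nas6, whereas Rpt2 responds when all three are gone. Your present panel would therefore exclude a tail that contributes to stability.

1. Delete the last three Rpt2 residues. The strain is viable and retains enough 26S to test.
2. Make extracts with 1 mM ATP and 5 mM magnesium chloride, including the parent and your Rpt3 strain as controls. Avoid ATPγS, which hides the response.
3. Add 0, 0.1 and 1 µM Nas6, going up to 10 µM if necessary.
4. Blot native gels for regulatory and core particles. Require both fewer doubly capped proteasomes and more free regulatory particle than in the same extract untreated.

Expect Rpt2 to respond less than the other two. That ranking is only qualitative, so before committing to a screen, overexpress Nas6 in the new strain and check whether its growth defect at high temperature is strong enough to select against.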